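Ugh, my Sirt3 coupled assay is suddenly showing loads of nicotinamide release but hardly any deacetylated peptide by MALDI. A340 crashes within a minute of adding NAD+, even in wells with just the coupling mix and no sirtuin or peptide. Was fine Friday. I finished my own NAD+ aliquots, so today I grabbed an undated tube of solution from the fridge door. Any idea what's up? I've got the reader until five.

It's almost certainly the undated NAD+. Old solutions accumulate nicotinamide, which drives the coupling enzymes without any sirtuin, while less intact NAD+ remains for deacetylation.

- Make fresh NAD+ from powder, about 50 mM, and bring it to pH 6 to 7 without overshooting. Otherwise, borrow a dated frozen aliquot.
- Add old NAD+, fresh NAD+ or water to coupling mix alone and read for ten minutes. Only the old tube should crash.
- If so, rerun with Friday's positive control in fresh wells, since the crashed ones have spent their NAD(P)H.
- If fresh NAD+ crashes too, omit nicotinamidase. A persisting drop suggests ammonia, so remake the stock with fresh water. If the drop disappears, try another NAD+ lot.

Discard today's earlier rates, and freeze single-use aliquots before you leave.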